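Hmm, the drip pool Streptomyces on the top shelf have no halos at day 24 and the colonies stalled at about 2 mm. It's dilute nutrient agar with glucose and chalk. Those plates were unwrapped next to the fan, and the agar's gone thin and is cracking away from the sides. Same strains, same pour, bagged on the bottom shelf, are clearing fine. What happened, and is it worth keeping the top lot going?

The top plates dried out. The fan stripped water from the unwrapped agar, which concentrated the medium, stalled growth and left little moisture for acid to diffuse through. The bagged plates from the same pour show that the strains and medium are fine.

I wouldn't keep the top lot going. Cracked agar won't rehydrate evenly, so even a late halo would be hard to interpret. Record them as invalid through drying, rather than negative, and score the bagged set. If a top plate holds anything you have no other copy of, lift some growth with a wet sterile loop and streak it on fresh medium, since Streptomyces spores survive drying well.

You only need to repeat them if you need the replicates. In that case, pour 25 to 30 mL per 90 mm plate, keeping the depth the same throughout because it affects halo size. Incubate them inverted in loosely closed bags, away from the fan, and open the bags briefly at each weekly check for air. A tray of sterile water helps if the incubator runs very dry.

Before using the top shelf again, leave a thermometer there in a beaker of water overnight, in case it also runs warm.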